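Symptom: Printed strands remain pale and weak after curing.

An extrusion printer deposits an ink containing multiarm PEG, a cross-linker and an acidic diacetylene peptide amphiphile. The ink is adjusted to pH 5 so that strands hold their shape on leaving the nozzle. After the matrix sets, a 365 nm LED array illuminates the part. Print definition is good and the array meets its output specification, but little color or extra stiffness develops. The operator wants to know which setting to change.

Likely cause: The acid that improves printing may be hindering polymerization. Diacetylenes seem to require a precise orientation, and neutralizing the peptide can produce a firmer but less reactive assembly. Good strand shape is therefore no evidence of a good cure.

Test: Make roughly 5 mM amphiphile solutions in water, with no added salt, at pH 7 and on either side, such as 5 and 9. Expose them under the printer's own array, reading spectra between 30 seconds and an hour. Integrate from 400 to 700 nm for a relative measure of polymer, and narrow in on the pH giving the most.

Remedy: Adjust every ink ingredient to that pH, adding the cross-linker last. If the ink now runs, deposit it in a mold until the PEG sets, since a liquid can already contain reactive fibers. Cure under mineral oil until the modulus plateaus, and verify the gain against a nonpolymerizing control.

Caution: Neutral pH is a starting guess based on limited evidence. Retest after changing the peptide, salts or LEDs.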